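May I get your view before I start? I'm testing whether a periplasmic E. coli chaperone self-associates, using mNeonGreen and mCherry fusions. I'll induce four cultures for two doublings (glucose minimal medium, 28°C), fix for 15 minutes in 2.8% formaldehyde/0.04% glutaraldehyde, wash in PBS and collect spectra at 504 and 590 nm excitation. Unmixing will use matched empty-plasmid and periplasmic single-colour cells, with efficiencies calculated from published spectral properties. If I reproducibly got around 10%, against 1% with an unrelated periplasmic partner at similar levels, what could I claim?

Let's start with what spectral FRET takes for granted in the cytoplasm: both proteins fold, mature and keep their usual spectra. Could the oxidizing periplasm break that? It can trap some GFP derivatives in disulfide-linked, dark forms, but mCherry has no cysteines and mNeonGreen folds and fluoresces well there. Their chromophores are sheltered inside barrels, so we expect little spectral change, and after fixation and washing both sit in PBS.

We also unmix with periplasmic single-colour cells, so any altered spectral shape is already in our references, while identically fixed empty-plasmid cells account for aldehyde fluorescence. Errors in published brightness values, or incomplete mCherry maturation, could shift the absolute efficiency. But they should affect both pairs similarly, and we would need a tenfold difference to explain this result.

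Next we ask whether the thin periplasm crowds proteins enough to give chance transfer, perhaps helped by crosslinking. Our unrelated partner experiences the same space and fixation at similar abundance, and gives 1%. That puts the nonspecific contribution far below the signal.

So we could claim that the tagged chaperone specifically self-associates in the periplasm at these expression levels, bringing its fluorophores within roughly 10 nm. We should report 10% as an apparent, population-averaged efficiency. It does not give us the fraction associated or the oligomer size, and distinguishing direct contact from assembly on a shared client would take an interface mutant or purified protein. The plan is sound as it stands.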